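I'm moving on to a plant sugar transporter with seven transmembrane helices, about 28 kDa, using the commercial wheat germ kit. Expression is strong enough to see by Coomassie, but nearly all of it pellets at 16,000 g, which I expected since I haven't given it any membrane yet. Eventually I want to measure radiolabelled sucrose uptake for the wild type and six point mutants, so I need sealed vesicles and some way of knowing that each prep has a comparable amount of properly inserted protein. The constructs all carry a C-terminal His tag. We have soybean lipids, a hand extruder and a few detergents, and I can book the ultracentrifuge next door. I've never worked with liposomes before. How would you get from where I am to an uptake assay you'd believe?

I'd add liposomes directly to the translation, so the transporter can insert as it is made. Dry your soybean lipids thoroughly, hydrate at 20 to 50 mg/mL in kit-compatible buffer, and extrude 21 times through a 100 nm filter. Try wild type at 1, 3 and 10 mg/mL lipid.

Pelleting won't distinguish proteoliposomes from aggregates, so float them. Bring the reaction to 40% Nycodenz, overlay with 30% and then buffer, and spin at about 150,000 g for three hours. Avoid sucrose gradients, which would preload your substrate. Collect the top interface, wash and re-extrude. If the vesicles leak, freeze and thaw with fresh liposomes before extruding. If that fails, solubilise in DDM, nickel purify and reconstitute using Bio-Beads.

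Compare final preps by anti-His blot against a wild-type dilution series, washing an aliquot in 0.1 M sodium carbonate to strip loosely bound protein. Protease digestion of the tag, with and without detergent, estimates orientation, though neither test proves folding.

For uptake, start with 1 mM labelled sucrose and sample from 15 seconds to 30 minutes onto 0.22 µm filters, washing ice cold. Include mock-translation vesicles and excess cold sucrose controls. This sounds like a SWEET, which would equilibrate rather than concentrate sucrose, so expect modest counts. Once wild type clearly beats both controls, compare initial rates per unit protein across three independent preps.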